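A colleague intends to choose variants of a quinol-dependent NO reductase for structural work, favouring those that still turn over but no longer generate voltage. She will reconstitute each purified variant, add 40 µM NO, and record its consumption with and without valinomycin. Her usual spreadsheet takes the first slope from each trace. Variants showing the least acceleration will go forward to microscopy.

Take each pair of slopes at the same low NO concentration, found by running the traces to completion and seeing where that variant is fastest. For one enzyme in this family, NO above roughly 20 µM inhibits clearly in liposomes only after uncoupling. First slopes therefore understate its uncoupled-to-coupled ratio. If these variants share that behaviour, the shortlist could reflect NO sensitivity as much as lost voltage.

She should also assay every variant in detergent, with and without working doses of valinomycin and CCCP, including a solvent control, and use an ionophore without effect. The small amount of evidence available shows valinomycin slowing that one enzyme in detergent and CCCP sparing it. Their similar stimulation in liposomes leaves masking unproven, and correcting for the detergent loss could exaggerate her ratios.

A leaky preparation would also look like a hit. She can co-reconstitute an aa3-type oxidase and compare preparations by dividing the NO ratio by the oxygen ratio.

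The plan should be revised so that a variant advances only if its NO ratio stays near 1 at low NO, with a non-inhibitory ionophore, in vesicles that hold a gradient.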